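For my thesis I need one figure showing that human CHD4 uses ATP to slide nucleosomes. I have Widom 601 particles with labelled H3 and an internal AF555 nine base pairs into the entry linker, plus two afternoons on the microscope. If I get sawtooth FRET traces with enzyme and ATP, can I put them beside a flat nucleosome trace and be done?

Your dye's position is what stands out. There it reduces CHD4 sliding, and binding alone produces sawteeth about half as tall that reset just as readily, so the shape cannot prove your claim.

Since other labs' results are mixed, check your particles beforehand against unlabelled ones in a native-gel sliding assay, staining both alike. Consistently weaker sliding signals dye interference. Then spend your afternoons recording CHD4 without nucleotide, with non-hydrolysable AMP-PNP and with ATP. Show all three, and claim only ATP's surplus over both controls as hydrolysis-driven.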